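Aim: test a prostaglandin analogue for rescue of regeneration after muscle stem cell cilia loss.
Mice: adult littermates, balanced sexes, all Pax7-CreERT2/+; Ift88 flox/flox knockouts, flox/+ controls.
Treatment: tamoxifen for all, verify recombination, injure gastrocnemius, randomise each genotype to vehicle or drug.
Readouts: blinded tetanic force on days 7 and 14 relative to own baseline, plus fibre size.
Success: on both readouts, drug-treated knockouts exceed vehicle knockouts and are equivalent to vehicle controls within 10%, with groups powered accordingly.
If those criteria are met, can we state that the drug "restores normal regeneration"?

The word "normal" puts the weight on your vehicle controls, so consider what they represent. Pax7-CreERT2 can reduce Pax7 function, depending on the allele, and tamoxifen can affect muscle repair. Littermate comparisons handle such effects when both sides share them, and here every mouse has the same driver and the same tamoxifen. That also means Cre deletes the floxed allele in your controls. Their stem cells are heterozygous, and calling them normal assumes that half the Ift88 gene dose supports full repair. If it does not, the target is too low for force and fibre size alike, and greater power would only establish a match to impaired animals more precisely.

Many genes tolerate the loss of one copy, so the design raises this doubt without resolving it. The experimental evidence in these cells, though still thin, is that Ift88 heterozygotes can fall between wild type and knockout in both ciliation and regeneration. Measuring their recovery beside mice with two intact copies would show how much that matters here.

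You cannot make the claim on the present criteria. Breed from flox/+ parents to obtain Pax7-CreERT2/+; Ift88 +/+ littermates, give them the same tamoxifen, injury and vehicle, and power the 10% equivalence test against that group, without pooling it with heterozygotes. Reserve "restores normal regeneration" for treated knockouts that exceed vehicle knockouts and match this reference in both force and fibre size.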